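Reactions that draw on one limited stock grow at each other's expense. In iodine-driven guanidine synthesis, an amine is meant to attack a short-lived intermediate. If the base is tetramethylpiperidine, it attacks too, and a secondary amine gives less of the wanted product. The damage comes from an ingredient added for another job.

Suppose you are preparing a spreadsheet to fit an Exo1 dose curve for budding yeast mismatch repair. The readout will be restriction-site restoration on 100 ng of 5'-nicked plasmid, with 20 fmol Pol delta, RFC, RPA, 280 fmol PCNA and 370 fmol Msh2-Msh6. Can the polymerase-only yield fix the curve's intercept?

That intercept omits an ingredient that shares the polymerase's partner, and so may depress its output.

- The limited intermediate matches PCNA.
- The intended amine matches Pol delta.
- The interfering base matches Msh2-Msh6, although competition is unproven here.

The intercept would sit too high, making low Exo1 doses look inactive or inhibitory.

Unlike the base, Msh2-Msh6 cannot be replaced. At this slight excess over PCNA, it removes nearly all strand displacement through its PCNA interaction, with no need for mispair binding. Yield recovers once nuclease arrives. Take the intercept from Msh2-Msh6 without Exo1, expecting nearly zero. Keep separate columns for total cut DNA and mature product, recognising displacement by its slower, flap-bearing fragment.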